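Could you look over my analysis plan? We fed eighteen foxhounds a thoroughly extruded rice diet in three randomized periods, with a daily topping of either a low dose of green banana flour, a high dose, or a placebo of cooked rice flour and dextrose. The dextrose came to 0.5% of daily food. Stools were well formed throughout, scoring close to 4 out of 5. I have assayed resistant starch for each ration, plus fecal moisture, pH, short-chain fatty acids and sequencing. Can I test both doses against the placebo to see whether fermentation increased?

Yes, use the placebo as your baseline. Dextrose becomes a concern when it stands in for all the starch and approaches half the diet. Dogs can then develop diarrhea, probably from water drawn into the bowel, and their high fecal pH, low acids and changed bacteria make the test diets look falsely good. Your placebo supplies only a sprinkle, and your hounds had normal stools, so that explanation does not apply.

Divide each wet fatty acid value by its dry matter fraction. Fit your usual crossover model with treatment, period and a random dog effect, compare both doses with placebo and with each other, and test the trend against assayed resistant starch. Control the false discovery rate when testing bacterial taxa.

Labs have not all seen the same responses to such diets, so check your stool scores, intake and weights by treatment as you assemble the routine summary table. Then take the contrasts at face value. More acids and lower pH with banana flour would support increased fermentation, although closely spaced doses may be hard to distinguish.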